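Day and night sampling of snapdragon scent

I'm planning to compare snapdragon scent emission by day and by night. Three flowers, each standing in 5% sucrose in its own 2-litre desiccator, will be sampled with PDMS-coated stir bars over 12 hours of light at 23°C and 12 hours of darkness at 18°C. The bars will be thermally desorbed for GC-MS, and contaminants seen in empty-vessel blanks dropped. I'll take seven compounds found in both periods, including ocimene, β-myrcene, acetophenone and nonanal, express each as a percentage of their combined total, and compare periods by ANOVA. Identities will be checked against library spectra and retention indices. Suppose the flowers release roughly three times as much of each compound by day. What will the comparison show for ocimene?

I'll start by following some illustrative numbers through the calculation. Suppose a flower releases 20 units of ocimene at night, out of 100 units for all seven compounds. Ocimene is then 20% of the total. By day, everything triples, giving 60 units out of 300, which is still 20%. Dividing by the combined total removes any change that the compounds share, and here that is the entire day–night effect. Ocimene's percentage could rise only if it increased more than the rest of the blend.

I also wonder whether the bars sample both periods equally. PDMS retains volatiles more strongly at 18°C than at 23°C, perhaps by roughly 30–50% at equilibrium. Light monoterpenes such as ocimene may approach equilibrium within 12 hours, while less volatile compounds keep accumulating. That could nudge the percentages and shrink the apparent daytime increase in raw signal. It is unlikely to erase a threefold difference in peak area, but it means a small shift in proportions needn't be biological.

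So I expect ocimene to make up about the same percentage by day and by night, with the ANOVA most likely showing no significant difference, even though its emission has tripled. That would correctly describe a stable blend composition, but would say nothing about whether the amount of ocimene changes.

To compare emission, I would analyse ocimene's own peak area, preferably calibrated with an authentic standard and corrected against a fixed amount of internal standard, per flower or per gram over the same sampling time. I would check recovery in the vessels at both temperatures, air them between periods, and compare log amounts with day and night paired within each flower. That analysis should show the roughly threefold daytime increase.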